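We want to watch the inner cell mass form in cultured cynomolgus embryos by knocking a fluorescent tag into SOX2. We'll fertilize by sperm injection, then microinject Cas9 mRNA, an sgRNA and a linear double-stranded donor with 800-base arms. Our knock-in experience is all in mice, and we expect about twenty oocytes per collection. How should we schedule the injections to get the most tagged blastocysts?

Be careful about letting experience in one species set the timetable for another. An optimal stage depends on what the cells are doing at that moment, and embryos that look alike can differ in their cell cycles and chromatin. You can reproduce the stage faithfully and leave its benefit behind.

Your mouse work would point you to the late 2-cell stage, which roughly doubles knock-in, or perhaps to four cells, since monkeys activate their genome later. Either would probably cost you embryos to image. In cynomolgus, zygotes do best, 2-cell embryos much worse and 4-cell embryos worst, even with every blastomere injected. Nobody knows why, and the ranking rests on one locus, so the gap at SOX2 is uncertain.

Schedule for the zygote. Start checking about six hours after sperm injection, and deliver 1–3 pl once you see two pronuclei. Use Cas9 mRNA and donor at 100 ng/µl each, with sgRNA at 50 ng/µl. For a further gain, transiently suppress microhomology-mediated end joining, which competes with the repair you want, by adding CasRx mRNA at 100 ng/µl and three or four guides against POLQ transcripts at 50 ng/µl each. Confirm the knockdown by quantitative RT-PCR, and sequence both junctions of the insert.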